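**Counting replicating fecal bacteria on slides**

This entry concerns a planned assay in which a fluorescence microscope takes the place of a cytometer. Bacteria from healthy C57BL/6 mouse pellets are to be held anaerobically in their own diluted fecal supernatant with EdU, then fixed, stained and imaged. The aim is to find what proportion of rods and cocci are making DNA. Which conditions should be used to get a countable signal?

**Likely symptom:** The DNA stain will show plenty of cells, while the EdU channel will resemble the no-EdU slide.

**Cause:** These bacteria show essentially no labeling in diluted supernatant alone, and changing the detector does not change the incubation. The liquid may fail to support replication, or it may contain inhibitors or competing thymidine. The remedy works in either case.

**Remedy:** Combine equal volumes of supernatant and autoclaved, reduced BHI with hemin, which labels nearly as well as pure broth. Dilute washed cells 1:10 into it and incubate anaerobically with 20 µM EdU for three hours at 37°C. Shorter incubations weaken the signal, and extra EdU adds little. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and counterstain with SYBR Green. Image a clicked no-EdU control at identical settings, subtract its background, and divide by all DNA-stained cells.

**Interpretation:** Dark cells may still be replicating, since some gut bacteria grow without labeling. Use the supplemented medium, and compare the shapes of labeled cells with those of all cells on the same incubated slide.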